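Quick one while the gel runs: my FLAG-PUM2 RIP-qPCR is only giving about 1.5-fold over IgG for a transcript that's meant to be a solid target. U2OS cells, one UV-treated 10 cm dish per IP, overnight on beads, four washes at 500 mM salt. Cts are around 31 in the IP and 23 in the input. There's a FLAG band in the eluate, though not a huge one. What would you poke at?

I'd suspect too little specific RNA over bead background. UV crosslinks only a small fraction of PUM2, and 500 mM salt can strip much of the rest of its RNA, leaving little from one dish and a modest IP. Your eight-cycle gap is about 0.4% of the input aliquot, or 0.04% recovery if that was a 10% input.

First, make sure you're releasing the RNA with proteinase K (about 1 mg/mL, 30 minutes at 55 °C), because crosslinked RNA is otherwise lost during extraction. Then use three dishes per IP, shorten binding to two hours with RNase inhibitor, and add GlycoBlue when precipitating. Blot equal fractions of input and flow-through too. Lots of unbound FLAG calls for more or fresher antibody, while weak input means an expression or lysis problem.

The most telling comparison is a native IP washed at 150 mM salt alongside your UV version. If only the native one works, check the UV (254 nm, 150 to 400 mJ/cm², lid off, PBS drained) or fall back on 0.1% formaldehyde.

Run no-RT controls, since DNA could account for a Ct of 31, and put your amplicon near the PUM2 site in case the RNA is fragmented. NORAD is a good positive control, and untagged cells on FLAG beads beat IgG. If NORAD enriches well, your transcript may just be a weak target in U2OS.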